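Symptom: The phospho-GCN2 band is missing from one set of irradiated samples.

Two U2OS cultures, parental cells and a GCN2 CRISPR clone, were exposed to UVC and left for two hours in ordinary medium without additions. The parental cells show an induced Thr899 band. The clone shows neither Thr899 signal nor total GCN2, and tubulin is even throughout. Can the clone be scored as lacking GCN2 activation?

Total GCN2 is missing along with the phosphorylated band, and these cells received no inhibitor. The ordinary reading is therefore right: score the clone as having no detectable GCN2 activation.

Thr899 can mislead when it is used to set a dose of A-92. The drugged kinase is still present and may keep phosphorylating itself after eIF2α phosphorylation has been blocked, which tempts people to add too much. Labs differ on that behavior, so anyone dosing A-92 should check phospho-eIF2α in their own stressed and unstressed cells. Here there is no partly inhibited enzyme and no concentration to choose. Loss of the protein explains loss of the signal.

Finish the routine validation. The parental band shows that the irradiation and phospho-antibody worked, while tubulin supports equal loading. Confirm that large proteins transferred evenly across the membrane, verify the edit by sequencing if you have not already, and repeat with an independent lysate. Then use the clone as your GCN2-deficient control.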